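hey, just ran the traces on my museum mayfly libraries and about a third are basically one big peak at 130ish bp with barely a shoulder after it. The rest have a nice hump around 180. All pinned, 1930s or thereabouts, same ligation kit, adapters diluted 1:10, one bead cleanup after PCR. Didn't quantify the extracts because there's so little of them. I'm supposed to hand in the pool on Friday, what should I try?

That 130 bp peak is almost certainly adapter dimer, probably because those extracts had too little DNA even for 1:10 adapters. Keep those libraries out of the main pool for now, since dimers cluster efficiently and eat reads.

Try another bead cleanup at about 1.2x on two bad libraries, using half of each, and rerun the traces. Avoid the usual 0.8x, because your real inserts are only around 50 bp and you'd lose them too. If a hump emerges, clean the rest the same way, repeating if needed. If dimer still dominates, pool the bad ones and cut roughly 150 to 300 bp from a 3 to 4% agarose gel, or use PAGE or a Pippin, which all separate these sizes better than beads. Add four to six PCR cycles afterwards only if there's too little to submit.

If the shoulder vanishes or looks just like your library blank, there's little to rescue. Hand in the good two thirds on Friday and rebuild the others later with adapters at 1:25 to 1:50, or a single-stranded prep if you only have extract for one more go.

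Pool by the molarity above 150 bp on the trace, as Qubit and qPCR both count dimer. Run a trace of the final pool too, and ask the facility today how much dimer they'll accept.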